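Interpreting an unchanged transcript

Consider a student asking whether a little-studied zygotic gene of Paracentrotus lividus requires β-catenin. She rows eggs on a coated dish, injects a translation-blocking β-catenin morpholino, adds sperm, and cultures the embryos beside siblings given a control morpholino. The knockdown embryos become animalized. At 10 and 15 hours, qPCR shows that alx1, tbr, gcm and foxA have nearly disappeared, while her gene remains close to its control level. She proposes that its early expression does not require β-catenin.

An unchanged transcript can mislead when translation is blocked after fertilization. Protein made before the block persists, and in P. lividus about 20 minutes of synthesis can bring the dependent skeletogenic genes to roughly normal qPCR levels in an otherwise animalized embryo.

Here, however, the morpholino entered the eggs before the sperm did. It was already present when the burst of translation would have begun, and the loss of alx1 and tbr confirms that even the briefest known requirement went unmet. The ordinary interpretation holds, and no series of timed blocks is needed.

The student should normalize each Ct to stable reference genes, subtract the control ΔCt from the knockdown ΔCt, and calculate relative expression as 2^(−ΔΔCt), provided that amplification efficiencies are near 100%. Values consistently between 0.5 and 2 across independent spawnings support her proposal. She can report that the gene's overall expression at these stages shows no substantial requirement for newly translated β-catenin. As with any bulk measurement, a modest reduction or an altered spatial pattern remains possible.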